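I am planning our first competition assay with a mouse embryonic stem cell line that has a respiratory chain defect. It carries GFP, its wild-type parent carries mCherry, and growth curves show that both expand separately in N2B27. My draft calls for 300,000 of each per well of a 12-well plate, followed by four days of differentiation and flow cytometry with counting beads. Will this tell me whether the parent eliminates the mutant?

Cut the seeding number first, because your draft could make a true loser look resistant. Such cells depend on ATF4, which the integrated stress response induces when amino acids are short. Wild-type neighbours seem to raise their proline uptake, repressing ATF4 and causing death. A packed well probably exhausts the proline needed for this.

1. Seed 40,000 of each line per well, roughly 20,000 total cells/cm². Give monocultures 80,000 cells so that total density matches.
2. Include half and twice those numbers. Very sparse cells can grow badly, so you need to locate your lower limit.
3. Change the medium daily, keeping the volume constant and proline near 0.2 mM. An additional 0.5 mM causes apoptosis even in wild-type monocultures.
4. Count on days three and four, when competition should be under way. Fold expansion is final number divided by seeded number, and elimination = 1 − (mutant expansion in coculture / mutant expansion in monoculture).
5. Keep the density giving the greatest elimination with healthy monocultures. If the effect is small, go down in cell number first.
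6. Stain for ATF4 on day three. Expect it to be high in mutants grown alone and low in mixed wells.
7. Give parallel wells proline-free medium for 48 hours from day one. Mutant ATF4 and survival should recover while differentiation continues, and half the normal proline should bring elimination back.
8. Try a second rescue with 20 nM halofuginone, which activates the starvation response. Doses of 10 nM or less may fail.

The density trend rests on a single genotype, and other labs report mixed outcomes, so retain a few wells at your proposed density to test it. Depletion is also an inference, as mutants might protect each other. Measure proline in spent medium from those wells and see whether replenishing it restores killing.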